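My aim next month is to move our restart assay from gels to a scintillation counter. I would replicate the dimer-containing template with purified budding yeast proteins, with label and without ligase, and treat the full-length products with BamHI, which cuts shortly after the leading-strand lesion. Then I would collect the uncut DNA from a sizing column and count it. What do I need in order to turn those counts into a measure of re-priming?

The counter can't tell daughters apart, and some lagging-strand daughters survive this cut, so total counts would overstate restart. I still need to see the nascent strands. I'll run part of the uncut pool on a native gel with a denaturing second dimension. Stalled and restart strands mark re-primed daughters, and Okazaki fragments mark the contaminants. The first two must disappear with undamaged template and, separately, without Mcm10. One cut is enough for detection on those terms, so I'll keep the digest and base my claim on the restart strand.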